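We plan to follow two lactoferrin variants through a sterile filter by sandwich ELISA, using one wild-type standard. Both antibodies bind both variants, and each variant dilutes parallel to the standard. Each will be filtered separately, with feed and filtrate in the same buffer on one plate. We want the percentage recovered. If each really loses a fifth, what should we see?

Plate-to-plate drift can't trouble you, since each pair shares a plate. Measuring several forms against one reference does catch the eye, because detectors can favour a particular version. Primers for a cattle bacterium's reference gene, for instance, miss a divergent copy and the mutations it carries. A sandwich ELISA can misread a variant about fourfold despite similar antibody affinities, possibly because capture changes the detection site.

To mislead you, however, that bias must enter an absolute concentration or a comparison of amounts between forms. You are dividing each variant's filtrate by its own feed. Parallel dilution indicates a constant response factor, which cancels in that ratio even if it is large.

Expect about 80% recovery for both. Keep the wild-type standard, read within its working range, multiply by the volumes, and report filtrate over feed for each variant.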